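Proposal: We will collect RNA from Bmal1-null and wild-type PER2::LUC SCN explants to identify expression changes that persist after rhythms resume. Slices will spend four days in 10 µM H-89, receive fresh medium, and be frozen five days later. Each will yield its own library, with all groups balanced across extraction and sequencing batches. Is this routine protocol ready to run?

Review: Batch effects would be the customary concern, but the balanced design deals with them.

My reservation is that a date on the calendar stands in for recovery in two differently organised tissues. Where rhythm arises only through coupling, it can remain absent after a long inhibition ends, even as normal tissue resumes. Why this happens is unknown. At your harvest, the wild types should be cycling and most mutants probably will not be. Differences between a running and a stalled network would then be reported as changes that outlast recovery, and freezing would remove any chance to find out.

Please revise the schedule. On the limited evidence available, Bmal1-null explants treated with H-89 for days generally need a second washout, even though the inhibitor is reversible. Record through your five days, then transfer all slices again into 1.2 mL of warm, drug-free medium containing 0.1 mM luciferin. Include the wild types and vehicle-treated slices of both genotypes, so that handling is matched. Record for at least another week, and class a slice as recovered only if it shows repeated peaks comparable in spacing to a pretreatment recording. Harvest after that.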